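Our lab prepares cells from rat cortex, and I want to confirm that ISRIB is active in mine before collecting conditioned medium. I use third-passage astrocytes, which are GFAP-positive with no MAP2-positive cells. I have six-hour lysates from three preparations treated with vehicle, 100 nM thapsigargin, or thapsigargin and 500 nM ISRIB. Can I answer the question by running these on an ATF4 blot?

The first thing most people would do is look for a weaker ATF4 band, and for your cultures that is the right choice.

That reading becomes unreliable when neurons supply the signal. At your doses, cortical neurons can hold on to most of their ATF4 even though ISRIB is partly restoring protein synthesis. The evidence for this is sparse and conflicting, so anyone growing neurons should check by measuring translation as well. You have passaged astrocytes with no MAP2-positive cells, however, and ISRIB is expected to suppress ATF4 in the non-neuronal cells of cortical cultures.

Run the lysates you have, keeping each preparation's three conditions on one gel. Use an unsaturated exposure, correct for loading, and make sure thapsigargin gave a clear induction. Then work out (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle) for each preparation. Values approaching one mean the drug is working and you can collect your medium. Values near zero call for ordinary troubleshooting, starting with your dilution and a fresh aliquot.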